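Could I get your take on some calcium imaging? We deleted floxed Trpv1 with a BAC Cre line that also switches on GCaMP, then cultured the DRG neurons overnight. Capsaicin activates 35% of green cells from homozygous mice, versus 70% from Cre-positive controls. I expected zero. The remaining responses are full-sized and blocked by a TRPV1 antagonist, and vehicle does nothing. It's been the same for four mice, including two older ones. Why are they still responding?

Most likely, they still have an intact Trpv1 allele. Reporters often recombine more easily than target genes, so green doesn't guarantee deletion, and one surviving copy can give a full-sized calcium response. Your numbers suggest about half of the would-be responders escaped, and waiting is unlikely to help.

1. For incomplete deletion, switch to flox/null mice so Cre only needs one hit, or use a stronger knock-in driver. Retest any new cross with capsaicin, since deletion efficiency depends on both driver and allele.
2. Cre might switch on late or in culture, leaving residual protein, though the older mice argue against simple carryover. Image a few hours after plating to check for culture induction.
3. GCaMP might be leaky, which Cre-negative reporter cultures would reveal.

The quickest discriminator is to pick green responders and nonresponders for RT-PCR, with a primer inside the floxed region. Intact transcript in responders means they escaped deletion. If breeding is too slow, try AAV-Cre.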